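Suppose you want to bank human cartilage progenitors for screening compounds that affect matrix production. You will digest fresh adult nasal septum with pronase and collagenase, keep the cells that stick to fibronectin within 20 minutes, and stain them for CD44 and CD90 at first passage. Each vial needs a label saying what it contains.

**1. What would a quick "enriched progenitors" label get wrong?**

It would imply a rare population, when about half of this digest attaches. Staining cannot justify the label either, because CD44 and CD90 rise during culture with or without selection.

**2. Will the attached cells make better screening material?**

They have no detectable edge over unsorted cells in early growth, or in glycosaminoglycan content in alginate without chondrogenic supplements. Whether they do better after the long expansion a bank may need is unknown. The fractions could still differ, since evidence conflicts on their collagen expression and ability to form bone and fat.

**3. How should you decide what to bank?**

Laboratories get different results, so test your own preparation. Count attachment after 20 minutes on fibronectin and on BSA, where similar counts suggest nonspecific sticking. Grow attached, unattached and unsorted cells from each donor, staining the fresh digest and all three first-passage cultures. Then compare matrix production under your screening conditions. Bank unsorted cells unless the attached fraction performs better.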